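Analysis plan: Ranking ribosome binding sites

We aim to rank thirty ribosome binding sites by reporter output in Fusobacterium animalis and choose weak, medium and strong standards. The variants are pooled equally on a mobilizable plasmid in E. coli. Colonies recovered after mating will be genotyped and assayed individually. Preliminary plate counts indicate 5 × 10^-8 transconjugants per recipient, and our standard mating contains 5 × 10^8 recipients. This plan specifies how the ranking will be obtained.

The usual approach is to assay whatever one mating yields, but about 25 colonies cannot represent thirty variants. Adding a conventional 42°C shock is unlikely to close that gap.

We will therefore secure coverage before ranking. A 95% chance of complete recovery requires approximately k × ln(20k) independent transconjugants, or 192 for thirty variants. At our frequency, this demands nearly four billion untreated recipients. We will exceed that number to allow for siblings and unequal abundance.

Recipients will spend 15 minutes in 12% ethanol and be washed before donors are added. We anticipate roughly fourfold better transfer, although that expectation rests on one strain. Replicate split cultures will first receive ethanol, heat or no treatment, with viable counts taken before and afterward. We will report frequencies but choose by total transconjugants, since recipient death alone can raise a ratio.

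Variants will then be ranked by mean reporter output across isolates from separate matings. Any unrecovered variant will be recorded as missing and mated again, without being scored as weak or harmful to the cell.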